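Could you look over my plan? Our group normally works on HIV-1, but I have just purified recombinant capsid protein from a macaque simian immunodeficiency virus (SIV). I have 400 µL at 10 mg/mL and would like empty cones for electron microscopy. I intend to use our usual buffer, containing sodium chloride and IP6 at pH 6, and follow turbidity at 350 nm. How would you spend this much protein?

Spend it first on comparing anions. Your protein is closely related to HIV-2 capsid protein, which can stay unassembled in 3 M NaCl with IP6, yet assembles within minutes in 1 M glutamate. Results for HIV-2 differ among laboratories, and extending them to SIV is a guess you need to test.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, all at pH 7.0, with 1 µL of water.
2. Prepare a matching tube with NaCl replacing glutamate.
3. Add 52 µL of protein to each, and set up your usual reaction alongside.
4. Follow turbidity against protein-free blanks for an hour at 37 °C, allowing several hours if it rises slowly.
5. Stain unpelleted samples with 2% uranyl acetate and classify at least 50 particles across each grid, since aggregates also scatter light.

Keep the glutamate reaction neutral initially. HIV-2 protein forms cones and tubes at pH 7.0, but mostly spheres at the acidity that suits HIV-1. Let the micrographs tell you which protein yours resembles.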